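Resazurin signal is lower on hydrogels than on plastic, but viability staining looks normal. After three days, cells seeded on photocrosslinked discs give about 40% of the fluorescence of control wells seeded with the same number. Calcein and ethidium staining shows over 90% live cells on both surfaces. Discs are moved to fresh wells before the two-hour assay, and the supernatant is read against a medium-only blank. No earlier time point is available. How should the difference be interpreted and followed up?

The most likely explanation is that the discs carry fewer cells, and that those cells are healthy. Resazurin reports total metabolic activity, whereas live/dead staining reports the condition of the cells that remain attached. The 40% figure should therefore not be reported as 40% viability.

Lower seeding efficiency is the first suspect. Cells roll off discs or attach poorly, and those on the surrounding plastic are left behind at transfer. Area alone may explain it, since a 10 mm disc covers only about 40% of a 24-well floor. Slower proliferation comes next, followed by lower activity per cell, both common on soft surfaces. The gel may also retain resorufin or dilute the reagent with the liquid it carries, which a medium-only blank cannot correct.

Start by normalising the signal to growth area and counting cells per mm² in the existing calcein images. If the gap disappears after area correction, geometry is sufficient to explain it. Lower density suggests reduced attachment or growth, while similar density with a low corrected signal suggests metabolism or dye retention.

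For the repeat, measure at about 4 to 6 hours, day 1 and day 3, with at least three discs per time point, and compare fold changes on each surface. A low start with parallel growth indicates a seeding or attachment difference. Seed in a small droplet for an hour or two before topping up, or use discs that fill the well, and add an adhesive ligand if cells stay round. A widening gap indicates slower growth, in which case test a 24-hour gel extract on cells on plastic and wash the discs longer if it inhibits them.

Include cell-free discs as blanks, and incubate already reduced reagent with and without a disc to measure signal recovery. If recovery is poor, or activity per cell differs, use nuclear counts or a DNA assay for cell number.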